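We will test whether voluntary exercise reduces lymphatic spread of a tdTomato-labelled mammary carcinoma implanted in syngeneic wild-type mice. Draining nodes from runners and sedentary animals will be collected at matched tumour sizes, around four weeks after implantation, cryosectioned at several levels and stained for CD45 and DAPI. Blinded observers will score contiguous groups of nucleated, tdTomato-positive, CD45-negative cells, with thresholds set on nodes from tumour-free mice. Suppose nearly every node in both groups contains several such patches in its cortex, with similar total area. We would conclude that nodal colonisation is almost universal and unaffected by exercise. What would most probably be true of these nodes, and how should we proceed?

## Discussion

Does a red patch have to be a tumour cell? I don't think so. The tumour sheds tdTomato in debris and vesicles for four weeks. Lymph carries that protein to the node whether or not any living cell travels with it.

Who collects it there? Macrophages take some, but they should mostly fail the CD45-negative criterion, and they tend to degrade their cargo. Could it be autofluorescence? The tumour-free thresholds should handle most of that. But those mice never received tdTomato, so they cannot control for transferred protein.

What happens to the rest? It is foreign to a wild-type mouse, so I expect antibodies within four weeks. Antibody and complement then coat the protein, and it is delivered to B cell follicles. Follicular dendritic cells hold such complexes intact for long periods, so the protein could stay fluorescent. These cells are stromal, nucleated and CD45-negative. They form contiguous networks, several per node, in the cortex. They would meet every scoring criterion, and blinding would not help.

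Could the patches still be metastases? Some could. But I would expect early deposits to start in the subcapsular sinus and vary widely between animals. Several similar patches in nearly every node fit follicles better. Matched tumour sizes would also supply similar amounts of protein, which could explain the equal areas.

So I think most patches are probably follicular dendritic cell networks holding tumour-derived tdTomato. I am fairly confident, though only staining can settle it. True colonisation may be much rarer, and an exercise effect could be hidden.

I would withhold the conclusion and stain adjacent sections for CD21/CD35 and a cytokeratin that the primary tumour expresses. I expect most patches to be CD21/CD35-positive and keratin-negative. Then I would compare the groups again, counting only keratin-positive deposits with tumour morphology.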